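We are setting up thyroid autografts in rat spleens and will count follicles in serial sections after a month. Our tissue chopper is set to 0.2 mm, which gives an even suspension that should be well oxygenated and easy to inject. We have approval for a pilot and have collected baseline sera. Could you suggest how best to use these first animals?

Use them to choose a fragment size. In mouse spleen, 0.2 mm pieces tend to vanish while 0.5–0.7 mm pieces persist. Blood flow returns in roughly two days, so cutting damage probably outweighs central hypoxia. Findings vary between laboratories, and rats need their own check. At equal tissue mass, compare 0.2, 0.5 and 0.7 mm, plus anything larger you can deliver safely. Try 20G for the 0.7 mm pieces, since soft tissue squeezes through its slightly narrower bore. Adopt the largest size that preserves follicles without causing bleeding.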